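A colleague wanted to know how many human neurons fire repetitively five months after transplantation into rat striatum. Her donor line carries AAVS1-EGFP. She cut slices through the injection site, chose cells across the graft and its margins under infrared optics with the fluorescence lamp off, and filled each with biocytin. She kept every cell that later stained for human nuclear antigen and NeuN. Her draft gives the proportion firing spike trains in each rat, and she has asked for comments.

**Review.** With a labeled donor line, the first thing to establish is how a cell came to be recorded. A transgene can fall silent as progenitors turn into neurons, and insertion at AAVS1 does not guarantee protection. If the more mature neurons lose their signal, someone who aims at green cells will pass them over and may report too little firing. That would call for counting how many human neurons remain visible and recording some dark ones.

Here, however, the lamp was off when cells were chosen, and inclusion depended on antibodies against the cells' own proteins. A neuron that had lost EGFP was as eligible as one that had kept it, both at the rig and in the analysis. Reporter expression had no way to shape this sample.

Her calculation should stand. For each rat, she divides the number of confirmed human neurons that fired trains by the number tested, then summarizes across rats with an interval. No visibility correction or additional recording is needed, and the draft can go forward.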